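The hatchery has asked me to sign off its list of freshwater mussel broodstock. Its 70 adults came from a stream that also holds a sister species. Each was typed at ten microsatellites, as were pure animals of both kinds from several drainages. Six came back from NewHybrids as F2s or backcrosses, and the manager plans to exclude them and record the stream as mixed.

I should hold those six separately and test whether they are hybrids at all. With so few markers, independently evolved matches in allele size can get something like a tenth of purebreds flagged. Evidence for that number is slim, so I will simulate purebreds from our references, repeat the hatchery's analysis, and scale the error rate to 70 adults. Six has to beat that figure convincingly. I also want the labels to withstand two-cluster Structure and reruns on different sample sets, preferably followed by thousands of SNPs. Meanwhile, the stream's status stays unresolved.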